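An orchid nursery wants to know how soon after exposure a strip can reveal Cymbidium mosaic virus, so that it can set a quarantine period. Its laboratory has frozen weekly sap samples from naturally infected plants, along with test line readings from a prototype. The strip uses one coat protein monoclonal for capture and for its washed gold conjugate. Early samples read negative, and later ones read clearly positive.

The waiting period depends on when antigen crosses the strip's detection limit, so we must first derive what sets that limit. Nominal detector per strip is:

Antibody (µg) = loading (µg/mL at OD 1) × optical density (OD) × volume (mL).

Dividing by the amount of virus gives detector per virion, which is greatest in early samples. Since conjugate binds during migration, a high ratio may leave few sites for the identical capture antibody. Washing and repeated epitopes offer no guarantee against this. Too little gold also gives a faint line. An early negative could thus reflect a dose that is wrong in either direction.

Loading and OD both enter the product, but loading also affects stability, so they must be crossed. At one volume, test 0.5, 1, 1.5 and 2 times the minimum stabilizing loading against OD 0.5, 1, 2, 4, 6 and 8, using duplicate weak and virus-free saps. Take the strongest stable condition with clean blanks, extending any winning edge.

This check is necessary because findings vary by lab, from optima near OD 0.5 to background ceilings at OD 4–6. Finally, measure the detection limit with replicated dilutions, retest the weekly samples, and base quarantine on when they become consistently positive.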